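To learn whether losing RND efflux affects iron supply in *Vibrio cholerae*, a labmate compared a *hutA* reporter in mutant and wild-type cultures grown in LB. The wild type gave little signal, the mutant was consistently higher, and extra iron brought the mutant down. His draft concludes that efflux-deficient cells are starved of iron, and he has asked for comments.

This conclusion probably mistakes envelope stress for starvation. Efflux loss activates CpxR in LB, apparently through retained vibriobactin, and CpxR induces *hutA* while other Fur targets stay unchanged. The rescue settles nothing, because iron also turns off Cpx, just as removing siderophore synthesis does. Consistency and a low baseline cannot identify the regulator either.

He should calculate mutant-to-wild-type ratios for *irgA*, *tonB1* and *vibF* alongside *hutA*, track Cpx with *cpxP*, and repeat the measurements with *cpxR* deleted from both strains. An hour in about 130 µM dipyridyl, with and without equimolar iron, will check that the reporters respond in all four backgrounds.

If several targets stay high without CpxR, he has support for Fur derepression. If the panel is flat and the *hutA* difference disappears, he should report no evidence of iron limitation in LB, leaving other media open. For now, the draft should say that expression is increased, iron status is undetermined, and Cpx is the leading explanation.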